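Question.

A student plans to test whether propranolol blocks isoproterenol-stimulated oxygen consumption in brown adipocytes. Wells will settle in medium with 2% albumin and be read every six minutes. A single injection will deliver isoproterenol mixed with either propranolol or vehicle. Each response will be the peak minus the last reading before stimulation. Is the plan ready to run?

Model answer. The result is expressed against a reference, which misleads if treatment changes it too. For example, knocking down the enzymes that make the lipid PIP2 can also lower the precursor used to normalise it, concealing a loss.

The equivalent in respirometry arises when an inhibitor acts before the baseline is read. Thapsigargin can lift resting adipocyte respiration while sparing the peak, so subtracting the post-drug level creates false inhibition. Dependence must be judged from a pre-drug reading.

Here, however, blocker and agonist arrive together. The last reading before stimulation comes from cells that have met neither, so propranolol cannot have shifted it. The plan is ready. Subtract that reading from each peak, and compare the rises between propranolol and vehicle wells as proposed.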